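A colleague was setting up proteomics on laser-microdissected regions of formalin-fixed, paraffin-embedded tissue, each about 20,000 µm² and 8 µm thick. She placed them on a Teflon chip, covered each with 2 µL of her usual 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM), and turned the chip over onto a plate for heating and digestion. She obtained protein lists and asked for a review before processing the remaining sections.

The main change is to remove the DDM and use a larger droplet of weaker buffer. Detergent limits adsorption in tubes, but a hanging droplet touches only a small patch of Teflon, so there is probably little loss to prevent. Expect identifications to be highest without DDM and to fall as it is added, even at low doses. It also lowers the surface tension holding the droplet, although adding it after heating does not avoid the penalty.

1. Cover each region with 13 µL of 25 mM TEAB in water. If collecting into buffer, start with 15 µL and finish within 40 minutes to allow for evaporation.
2. Invert the chip over a prechilled 96-well plate, so that vapour saturates each enclosed well.
3. Heat on a 90 °C block for 40 minutes with the block lid off, then cool for five minutes. Droplets should stay suspended and lose only about 1 µL.
4. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, choosing the lower concentration for five cells or fewer.
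5. Digest in the hanging droplet at 37 °C for one hour. Digesting on the C18 tip can cost about half the identifications.
6. Add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
7. Search without fixed cysteine alkylation, since none was performed.

The evidence is narrow and results differ between laboratories, so check this on your tissue. Prepare at least five matched regions each with no DDM and with 0.02%, and search the conditions separately. Compare identifications, coefficients of variation and missed cleavages. Include reagent and empty-membrane blanks, which can yield hundreds of protein groups. This advice does not extend to tubes, ordinary plates or nanolitre single-cell work.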